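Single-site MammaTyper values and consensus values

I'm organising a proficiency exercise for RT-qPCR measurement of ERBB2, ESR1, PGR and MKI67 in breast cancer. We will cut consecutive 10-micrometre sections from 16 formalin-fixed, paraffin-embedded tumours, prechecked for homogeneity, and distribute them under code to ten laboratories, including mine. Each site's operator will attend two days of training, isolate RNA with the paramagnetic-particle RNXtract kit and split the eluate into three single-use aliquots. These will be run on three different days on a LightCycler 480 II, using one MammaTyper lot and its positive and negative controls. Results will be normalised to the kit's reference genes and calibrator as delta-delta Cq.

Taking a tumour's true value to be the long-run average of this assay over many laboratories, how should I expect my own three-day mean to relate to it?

Your three-day mean should lie close to the true value for each marker, probably within a few tenths of a cycle as a rough estimate, with no reason to expect it to be high or low in advance.

The step that might set your laboratory apart is extraction. All three aliquots come from one eluate, so any extraction effect carries into every run. To matter, however, it would have to change the target RNA relative to the reference RNAs. A difference in yield shifts both Cq values together: recovering half as much RNA adds about one cycle to each, and the subtraction removes it. Fragmentation is largely set by fixation and storage of the block, which all sites share, and the short amplicons used for fixed tissue tolerate it well. With the same extraction kit, common training and homogeneous consecutive sections, little room remains for a substantial site effect.

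The calibrator also corrects for much of the difference between runs and instruments, and everyone uses the same reagent lot and instrument model. Averaging three days reduces the remaining run noise by a factor of about 1.7. It leaves any small site or extraction offset in place, so agreement will be close without being exact.

You can treat your mean as a good estimate of each tumour's value and expect it to agree well with the ten-laboratory consensus.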